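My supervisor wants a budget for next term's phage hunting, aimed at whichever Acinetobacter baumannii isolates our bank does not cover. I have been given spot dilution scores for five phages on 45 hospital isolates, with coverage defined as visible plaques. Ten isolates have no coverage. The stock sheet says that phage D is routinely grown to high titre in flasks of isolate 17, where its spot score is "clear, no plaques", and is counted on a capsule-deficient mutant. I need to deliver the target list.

Phage D makes no plaques on the very isolate we grow it in. Our coverage rule therefore rejects a pair that we know is productive, and some of the ten gaps could be false too, including those with entirely blank spots. I could spend a term hunting for hosts' phages that are already in our fridge. Respotting would reproduce the error, so I'll test those fifty pairs in broth before costing anything.

1. Above all, each phage needs a strain on which I can count it. D has its mutant, and I'll pick indicators for the other four from the plaque scores. A blank titration on any other lawn would tell me nothing.
2. Each pair gets three tubes of 6 ml LB, seeded 1:100 from an overnight culture, with phage at about 10^4 PFU/ml, shaken at 37°C.
3. I'll add a known host for each phage to show that the setup works, phage-only tubes to track carryover, and bacteria-only tubes in case an isolate releases something that marks the indicator.
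4. The run lasts three days, with 1:100 transfers after days one and two. I'll filter a sample just before each transfer and on day three, then titrate on the indicators.
5. Input alone can leave at most 10^4/100^2, or 1 PFU/ml, against a limit of 200 for my 5 µl spots. Counts holding well above carryover, with clean controls, earn "replicates in liquid". A phage that washes out while prospering on its known host earns "no infection detected". The agar scores keep their own column.
6. Anything that takes off late, or in just one tube, gets rerun from the original stock, because I may have selected a mutant.

Isolates supporting none of the five will head the target list. I can't predict how many that leaves, since miss rates are poorly known.

If coverage is meant to imply treatment potential, I also need OD600 curves with and without phage at an MOI of 1, read only until clumping begins, at roughly ten hours. An unchanged curve won't overturn replication, but an isolate that nothing suppresses should stay on as a second priority.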